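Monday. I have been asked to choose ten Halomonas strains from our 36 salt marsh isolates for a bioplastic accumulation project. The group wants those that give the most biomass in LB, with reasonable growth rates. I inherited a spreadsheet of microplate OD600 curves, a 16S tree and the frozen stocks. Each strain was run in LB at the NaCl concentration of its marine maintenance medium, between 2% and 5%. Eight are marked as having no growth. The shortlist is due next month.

I can't rank from this sheet yet. Its salt levels were borrowed from marine media, and Halomonas often needs more NaCl in LB. Most of those eight may grow with salt alone, and some weak growers could move up the list. So my first job is to rerun the collection at 8% NaCl, before considering minerals or pH.

1. I'll make LB from 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre, subtracting whatever salt a premix supplies from what I add. A parallel batch at 20 g/L will cover strains that prefer less.
2. I'll test all 36, because 16S neighbours are poor guides to each other's performance.
3. Each goes at 28 °C or 37 °C, whichever is nearer its isolation temperature.
4. I'll preculture in the test media, with the maintenance medium as a viability control. A clear tube tomorrow means little, so frozen stocks get 14 days.
5. I'll start replicate curves at OD600 0.05, with separate blanks for every medium and salt level, and read to stationary phase, probably two to six days.
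6. Growth rate will be the slope of ln(OD600) against time across at least two hours of exponential growth. I'll pick each strain's salt level from rate and maximum OD600 together. Density tends to be somewhat higher at 8% even when rates are similar, which matters for this shortlist.
7. I'll confirm each rescue by subculturing in the same medium. Anything failing at its matched level, 2% and 8% stays in marine medium. I won't call it nutrient-limited unless adding a component restores growth.

Then I can choose ten, writing the medium and NaCl beside every value. These two levels are only starting points, so I could check intermediate ones on the finalists. I should also warn the group that growth in LB may still fall short of growth in the original media.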